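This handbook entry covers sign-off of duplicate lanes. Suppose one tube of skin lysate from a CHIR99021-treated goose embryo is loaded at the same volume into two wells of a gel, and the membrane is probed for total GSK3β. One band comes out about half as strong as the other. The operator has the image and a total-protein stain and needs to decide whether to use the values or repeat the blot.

1. Confirm what is being compared. Treated and vehicle goose skin can really differ in total GSK3β, because the drug lowers its signal for days. These lanes share one lysate, so treatment cannot explain their difference and they should match.

2. Inspect the protein stain. A uniformly weak lane suggests underloading, while a blank patch suggests poor transfer.

3. Mix the lysate, reload equal amounts and repeat the transfer, since the discrepancy is technical.

4. Set aside the first values, and sign off when the duplicates agree.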